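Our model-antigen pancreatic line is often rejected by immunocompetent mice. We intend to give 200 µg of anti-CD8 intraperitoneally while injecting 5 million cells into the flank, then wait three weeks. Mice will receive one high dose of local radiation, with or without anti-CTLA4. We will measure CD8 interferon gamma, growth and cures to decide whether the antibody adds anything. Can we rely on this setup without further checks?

Yes, that dose gives tumors in every animal for at least one line of this kind. Yes, CD8 cells return by about three weeks and infiltrate abundantly, carrying exhaustion-associated markers. And yes, in that system a single high radiation dose increases their interferon gamma and controls growth, even when new T cell entry is blocked from around irradiation.

You cannot rely on it alone to judge what anti-CTLA4 adds. In some models, anti-CD8 at implantation prevents the combination's cures if therapy starts while counts are low. Early trafficking blockade prevents them even after blood counts recover fully. Early CD40L blockade does too, and removes CD103-positive tumor-specific CD8 cells while tumor size and antigen-specific numbers appear normal. Failure after your three-week wait has not been shown, but your design needs to be able to detect it.

1. Unless you have already validated this line and antibody clone together, run a small pilot against isotype using your proposed doses. Record take, and count blood CD8 cells at about day 3 and every week afterward.

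2. Continue if take improves and counts drop, then climb close to control levels by your start date. Otherwise, pause and adjust the antibody, dose or interval within humane limits. Three weeks is practical, without being a known optimum.

3. Regardless of recovery, give both treatments to undepleted mice as well. This matters most for your decision, so inoculate enough to allow for rejection.

4. Match the groups by tumor size at treatment. Depleted tumors grow faster, so the dates may differ.

5. Reserve tumors from both groups and stain their tumor-specific CD8 cells for the residency marker CD103.

6. Compare the combination with radiation alone within each group.

Go ahead with these additions, and if anti-CTLA4 adds cures only in undepleted mice, keep it in your program.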